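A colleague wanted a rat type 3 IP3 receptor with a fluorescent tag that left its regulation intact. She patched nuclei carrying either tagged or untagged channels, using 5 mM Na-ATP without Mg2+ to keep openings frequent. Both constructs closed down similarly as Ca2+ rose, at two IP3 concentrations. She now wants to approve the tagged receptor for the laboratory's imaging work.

These curves arise from Ca2+ acting on a channel whose sensitivity is set by free ATP. Saturating ATP can conceal weakened inhibition at either IP3 dose, so approval is premature. That masking is known for just one type 1 site, and she should test whether it applies here.

Because subtypes differ, she should measure her receptor's ATP EC50 and compare constructs near it, as one would use 100 µM for type 1. She should sample measured free Ca2+ well beyond 10 µM, through the untagged channel's decline, retaining 5 mM ATP alongside.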